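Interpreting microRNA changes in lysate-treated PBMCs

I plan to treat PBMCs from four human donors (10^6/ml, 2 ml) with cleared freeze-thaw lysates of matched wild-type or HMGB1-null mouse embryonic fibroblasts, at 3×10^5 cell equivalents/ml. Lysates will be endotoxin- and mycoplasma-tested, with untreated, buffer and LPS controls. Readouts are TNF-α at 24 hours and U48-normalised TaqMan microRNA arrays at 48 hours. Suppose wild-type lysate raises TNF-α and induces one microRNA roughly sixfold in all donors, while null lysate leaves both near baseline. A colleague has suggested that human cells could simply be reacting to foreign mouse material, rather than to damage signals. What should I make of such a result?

The colleague's suggestion makes a testable prediction. If mouse material as such drives the response, both lysates should work, since both supply essentially the same foreign proteins, lipids and nucleic acids at the same cell equivalents. The null lysate leaves TNF-α and the microRNA near baseline, so foreignness alone is insufficient. Recognition of foreign antigens by rare unprimed T cells would also be a poor explanation for a consistent TNF-α response within 24 hours. Nor is mouse HMGB1 itself a likely foreign antigen, since it is about 99% identical to the human protein. To rescue the objection, the foreign stimulus would have to be present or active only in the wild-type lysate, which would most simply make it HMGB1-dependent anyway.

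A narrower concern is that the two lysates could differ in more than HMGB1. Its loss can alter chromatin and gene expression, and separately maintained fibroblast lines can drift. HMGB1 also binds nucleic acids and other ligands and can enhance their sensing. Matched lines and the endotoxin and mycoplasma tests remove the most obvious confounders, so this mainly limits any claim that HMGB1 acts alone or directly.

Normalisation is unlikely to explain the finding. A sixfold change is about 2.6 PCR cycles, and a U48 shift of that size would make most of the array appear induced, rather than one microRNA.

The result would therefore support an HMGB1-dependent response to damaged-cell material, and the null lysate already answers the species objection. The microRNA can reasonably be reported as induced by that response, although at 48 hours it may lie downstream of TNF-α or other cytokines. Confirming it with an individual assay is the natural next step. Depleting HMGB1 from wild-type lysate, or adding it back to null lysate, would be needed only to establish that the protein itself is the active component.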